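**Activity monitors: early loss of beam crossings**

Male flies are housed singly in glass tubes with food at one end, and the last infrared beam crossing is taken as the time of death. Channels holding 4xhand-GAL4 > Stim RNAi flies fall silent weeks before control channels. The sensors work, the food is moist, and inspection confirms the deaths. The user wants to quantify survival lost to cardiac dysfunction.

**Likely cause:** Besides weakening the heart, this knockdown damages wings, probably because hand is active in wing hearts. Affected flies may stick to food or glass, a risk normal-winged controls largely escape.

**Remedy:** Restart, clipping both wings from knockdown and control flies on their eclosion day. Allow recovery before loading, then subtract the knockdown median lifespan from the control median. Confirm with tinC-GAL4, which leaves wings healthy.

**Check:** Expect roughly 2.5-fold inflation in vials. That estimate is tentative and may differ in tubes, so load unclipped groups too and compare deficits.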